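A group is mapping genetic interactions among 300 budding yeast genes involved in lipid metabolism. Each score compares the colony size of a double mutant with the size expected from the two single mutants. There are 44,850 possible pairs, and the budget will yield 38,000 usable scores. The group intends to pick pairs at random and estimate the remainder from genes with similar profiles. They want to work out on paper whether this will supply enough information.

Comparing two genes requires partners measured against both. At coverage f, each partner qualifies with probability f², so N genes provide about Nf² shared partners. This square probably explains why, with half or more of the pairs missing, crossing a random panel against every gene can beat scattering.

Here f = 38,000/44,850 ≈ 0.85, giving about 215 shared partners. Overlap is plentiful, and coverage comfortably exceeds the 60% guideline for scattering, so pick random pairs as planned. Evidence for that guideline is mixed, so check predictions against some withheld scores.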